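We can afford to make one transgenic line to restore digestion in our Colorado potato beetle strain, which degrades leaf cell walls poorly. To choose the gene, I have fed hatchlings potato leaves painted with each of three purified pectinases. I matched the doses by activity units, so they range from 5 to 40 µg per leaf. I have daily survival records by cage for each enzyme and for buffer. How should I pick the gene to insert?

Most people would choose the enzyme with the largest survival gain over buffer. That could simply select the biggest meal. Your larvae have trouble reaching protein within leaf cells, so painted protein can itself keep some alive, and your doses differ eightfold. A transgene will supply catalysis without bringing in any dietary protein.

Before committing, run the comparison this way.

1. Alongside buffer, give each candidate its own boiled control and an albumin control at the same mass, all with one wetting agent.
2. Verify that boiled stocks are inactive and that active stocks work in the gut.
3. Budget for protein controls surviving about midway between buffer and active enzyme. Halving a gap roughly quadruples the larvae needed per group. Pilot this, since the effect is known from only one species and dose.
4. Fit a Cox model that accounts for cages, and compare each active enzyme with its own boiled control. Albumin versus buffer shows what that mass contributes as food. Investigate any boiled stock that beats its albumin match.

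Favour the gene with the strongest active-versus-boiled benefit, allowing for uncertainty in the ranking.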